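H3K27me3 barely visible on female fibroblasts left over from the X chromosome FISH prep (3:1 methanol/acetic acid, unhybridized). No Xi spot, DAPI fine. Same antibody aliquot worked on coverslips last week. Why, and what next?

The fixative is the most likely cause. Applied before the antibodies, methanol/acetic acid extracts much of the histone and disrupts the epitopes that remain, while leaving DNA in place, so DAPI still looks good. Your antibody worked last week and is probably fine. Antigen retrieval cannot restore extracted protein, so I'd start again with fresh cells.

1. Grow the fibroblasts on #1.5 coverslips to about 70% confluence, and skip any hypotonic treatment.
2. Fix in 4% formaldehyde in PBS for 10 minutes at room temperature, then permeabilise in 0.5% Triton X-100 for 10 minutes.
3. Block in 3% BSA for 30 minutes, and use the antibody at last week's dilution, followed by your usual secondary.
4. Stain one leftover FISH slide alongside, using the same antibody mix. A good coverslip and a blank slide confirm that the prep is responsible.

Expect one bright patch in most nuclei, often at the nuclear edge or beside a nucleolus and overlapping the DAPI-dense Barr body. If the fresh coverslip is also dim, try a new secondary and then a new primary aliquot. If nuclei stain well but lack the patch, try earlier passage cells and check your X FISH for two copies, since cultured lines can lose the inactive X.

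If you want H3K27me3 and the X in the same nucleus, immunostain first, then postfix in 4% formaldehyde for 10 minutes to hold the antibodies in place. Denature in 50% formamide with 2x SSC at about 80°C, testing 10 to 30 minutes, and hybridise overnight at 37°C. Leave out any pepsin step. Photograph the staining and save stage positions beforehand, in case the heat weakens it. If your FISH needs methanol/acetic acid, try fixing in cold methanol and finishing both antibody steps before the acid, since completed histone staining can survive it. This varies between labs and may not hold for H3K27me3 in fibroblasts or through heating, so check the patch after both the acid and the FISH. If you only need to identify the inactive X, XIST RNA FISH is gentler because it needs no denaturation of the cells.

For metaphase chromosomes, cytospin unfixed, hypotonically swollen cells, stain in KCM buffer and fix in formaldehyde afterwards. Keep the remaining methanol/acetic acid material for DNA FISH, where it should still work well.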